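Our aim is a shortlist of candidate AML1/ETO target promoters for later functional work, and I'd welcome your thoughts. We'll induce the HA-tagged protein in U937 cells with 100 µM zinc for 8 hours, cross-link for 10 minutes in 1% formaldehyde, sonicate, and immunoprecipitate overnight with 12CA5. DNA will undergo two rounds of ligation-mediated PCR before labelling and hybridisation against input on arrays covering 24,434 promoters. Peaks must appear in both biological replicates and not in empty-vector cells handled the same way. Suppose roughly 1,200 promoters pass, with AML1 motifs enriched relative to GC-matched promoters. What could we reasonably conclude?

The natural reading is that about 1,200 promoters, roughly 5% of those on the array, are candidates for occupancy by AML1/ETO in these cells.

The main alternative is that 12CA5 pulls down unrelated chromatin, or that two rounds of PCR and hybridisation favour certain sequences. Such artefacts can be reproducible, so replicates alone would not exclude them. However, your empty-vector cells go through the same zinc treatment, antibody, amplification and arrays, so those peaks should appear there too and be removed. Random amplification spikes are unlikely to recur at the same promoter in both replicates. Nor would either artefact be expected to favour AML1 motifs over promoters of matching GC content. A few false positives will survive, but these effects cannot plausibly explain the bulk of the list.

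The straightforward reading holds, and you have a sound shortlist of promoters bound by induced AML1/ETO. Rank them by enrichment and motif presence, and take the strongest into your functional work to find which genes it regulates.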